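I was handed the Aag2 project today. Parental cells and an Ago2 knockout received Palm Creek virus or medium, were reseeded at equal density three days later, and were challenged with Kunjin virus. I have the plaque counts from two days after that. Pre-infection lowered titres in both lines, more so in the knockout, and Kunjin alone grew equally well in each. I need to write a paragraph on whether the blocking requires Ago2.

The knockout spent five days acutely infected without working RNAi. That can make a harmless virus cytopathic, and dying cells yield little Kunjin. Equal seeding misses later damage, and the Kunjin-only wells never met the first virus. So I cannot write that Ago2 is dispensable, because damage could hide the loss of real exclusion. I need both lines with Palm Creek virus alone through day five, checked by microscopy and MTT (100 × infected signal / same-line mock signal). Until viability proves comparable, my paragraph will call Ago2's role unresolved, with damage the leading untested explanation.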